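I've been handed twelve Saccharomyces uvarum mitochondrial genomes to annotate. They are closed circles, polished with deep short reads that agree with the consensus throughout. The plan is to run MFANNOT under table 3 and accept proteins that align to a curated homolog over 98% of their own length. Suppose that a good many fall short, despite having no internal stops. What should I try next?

The usual suspect would be homopolymer errors, but the agreement of the short reads gives me no reason to polish again.

I'm more interested in the fact that a single choice tells the software both how to read a gene and where one may begin. A rule that is generous about beginnings will find them by accident in the neighbouring sequence, and if the addition reads smoothly, nothing complains.

Here the generous rule is MFANNOT's acceptance of AUA as a start under table 3. AUA isn't a demonstrated initiator in these mitochondria, but it's plentiful in the AT-rich DNA ahead of the genes. I'd get in-frame overhangs with nothing to align to, and my filter would reject sound genes.

So my next run will use `-g 4`, for coordinates only. I'll join the exons and translate them separately with table 3, since the table 4 proteins would have leucine for threonine at CUN and isoleucine for methionine at AUA. Then I'll compare starts between runs. If this explains the failures, the overhangs should begin at AUA and vanish in the new set, leaving the conserved AUG. Any gene that still fails gets its introns and ends inspected by hand.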